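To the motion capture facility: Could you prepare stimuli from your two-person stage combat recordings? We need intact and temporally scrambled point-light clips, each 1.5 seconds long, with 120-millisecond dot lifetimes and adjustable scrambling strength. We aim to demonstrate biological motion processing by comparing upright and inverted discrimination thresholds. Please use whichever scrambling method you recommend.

We can scramble either between a figure's parts or inside them, and the choice determines which cue observers have. Taking a cue away should raise thresholds only if it helped distinguish the options. Inversion probably takes away human appearance, which figures with intact but shifted limbs would share with your targets. Those figures yield nearly equal thresholds in both orientations, so your demonstration would fail despite normal perception.

We therefore recommend desynchronizing the joints inside each limb. All figures will be headless, with three randomly selected limbs. At strength k, we'll draw three offsets within ±0.75k seconds and apply that set to each limb's three joints, reshuffling between limbs. Sharing the offsets also lets us supply an exactly matched whole-limb control. Please invert both alternatives together and adjust k separately for each orientation. Expect inversion to roughly double the within-limb threshold and leave the control about unchanged.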